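To change shape, a ring-shaped peptide may need two neighbouring backbone angles to flip at once. If a simulation never gets hot enough for that, its repeats can all agree on the wrong shape. They are stuck behind the same barrier.

Now take software that pieces RNA reads into transcripts. One quality score rewards completeness, another rewards correctness and economy, and they rank the candidates almost oppositely. Consult just one and the winner looks obvious. The mechanisms differ, but in each case our confidence depends on something we never varied.

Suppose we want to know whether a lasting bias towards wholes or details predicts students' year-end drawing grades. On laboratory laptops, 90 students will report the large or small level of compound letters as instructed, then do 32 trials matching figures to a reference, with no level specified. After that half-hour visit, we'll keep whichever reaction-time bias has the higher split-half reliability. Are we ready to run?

What haven't we varied? The occasion. Anything that lasts throughout a measurement makes its parts agree, even if it's gone tomorrow. Our halves share a visit as the simulations share a barrier, and split-half is our lone assembly score. We'd probably choose the letters, then underestimate the link with drawing.

For these tasks, retesting can reverse the ranking. Directed letters give split-halves near 0.7 but retest at only 0.3–0.4, probably because of temporary states. Undirected matching can retest near 0.7, even by reaction time, though that evidence is thin. Its split-half may be just 0.4, but with so few trials, even the corrected value is too uncertain to set a ceiling. So provisionally choose matching, interleave 32 free-choice trials, and compare the scores a week apart before committing.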